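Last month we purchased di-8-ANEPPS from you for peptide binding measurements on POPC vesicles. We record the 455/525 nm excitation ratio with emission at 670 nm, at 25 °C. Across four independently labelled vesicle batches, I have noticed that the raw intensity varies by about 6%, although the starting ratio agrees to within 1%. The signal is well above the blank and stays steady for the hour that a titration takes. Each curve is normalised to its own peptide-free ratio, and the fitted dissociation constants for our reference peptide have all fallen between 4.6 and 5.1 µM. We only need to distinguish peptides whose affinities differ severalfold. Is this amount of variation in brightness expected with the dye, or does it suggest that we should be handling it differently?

Yes, a 6% difference in brightness between independently labelled batches is normal, and nothing you describe calls for different handling. Small differences in the amount of dye added, its incorporation and lipid recovery during vesicle preparation easily account for that much.

These factors scale the signal at both excitation wavelengths almost equally, so they cancel in the ratio, as your 1% agreement shows. The steady signal indicates that bleaching and continuing dye incorporation are not affecting the titrations. Your dissociation constants span only about 10%, which is ample precision for distinguishing affinities that differ severalfold.

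You can go ahead with the peptide comparisons using your current protocol. Keep normalising each curve to its own starting ratio, and use that ratio and the reference peptide as your checks on new batches.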